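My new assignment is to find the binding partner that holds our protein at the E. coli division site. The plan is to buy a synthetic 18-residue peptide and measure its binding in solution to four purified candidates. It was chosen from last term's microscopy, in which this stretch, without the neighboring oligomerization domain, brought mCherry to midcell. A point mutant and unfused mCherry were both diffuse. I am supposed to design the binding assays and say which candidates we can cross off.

Crossing off a candidate assumes that a lone copy of this peptide binds well. Do the images show that? The oligomerization domain was removed, and mCherry, despite its monomeric label, appears capable of weak self-association in bacteria. It may have held two feeble binders together. Both controls would still be diffuse, yet our synthetic peptide could fail against the correct partner.

So before ordering, I will find out whether targeting depends on pairing.

1. Fuse the stretch to monomeric superfolder GFP, verifying lysine or arginine at 206 in place of the original valine.
2. Build two dimerizing counterparts, V206A and N149Y, with the same linker and orientation. Having both guards against an oddity of one substitution.
3. Include all the unfused tags, and confirm that the whole protein reaches midcell with the monomeric tag.
4. Confirm intact fusions at similar concentrations, because higher levels favor association. Count roughly 100 cells per culture in three cultures, and divide those with midcell foci by all fluorescent cells.

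Should the monomeric fusion localize, no added dimerizer is needed and the plain peptide is a reasonable probe, bearing in mind that it may associate with itself.

Should only the dimerizing fusions localize, with diffuse free tags, the stretch is sufficient when dimerized. I would check for rescue by adding a leucine zipper to the monomeric fusion, then include a dimerized probe in the binding assays. A negative result with the plain peptide would eliminate nobody.

Should localization occur only with mCherry, it depends on the tag for an unknown reason, and I would screen with the full-length protein.

This worry has little direct evidence behind it, and the pairing was inferred, so our peptide may be fine. The red images alone just cannot settle it. Nor will successful rescue tell me how many subunits the native protein has, or whether the fragment works in division. Those are separate measurements.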